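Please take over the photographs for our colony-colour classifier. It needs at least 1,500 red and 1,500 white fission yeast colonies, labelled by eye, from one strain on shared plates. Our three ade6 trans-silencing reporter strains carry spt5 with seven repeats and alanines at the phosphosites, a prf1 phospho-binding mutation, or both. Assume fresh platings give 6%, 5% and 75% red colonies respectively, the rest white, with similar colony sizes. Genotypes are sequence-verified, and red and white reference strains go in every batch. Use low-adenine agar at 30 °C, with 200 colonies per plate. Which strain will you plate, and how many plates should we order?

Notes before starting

The scarcer colour sets the plate count. At 200 colonies a plate, the spt5 strain gives 12 reds and needs 125 plates, while the prf1 strain gives 10 and needs 150. The double mutant gives 150 reds and 50 whites, so white becomes limiting and 30 plates reach the target on average. That is a big saving, provided its colonies make equally good training pictures.

Should I distrust 75% when the singles are so low? Prf1 binds phosphorylated Spt5, so I might have expected the two mutations to be redundant. But each could leave some function intact, and the shortened tail may matter separately. The genotypes are sequenced and the frequencies are given for fresh platings. Explaining the synergy wouldn't alter my order.

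Could the classifier learn something other than colour? A sickly double mutant with tiny red colonies would worry me, but sizes are similar. Both classes also share a genotype, agar and lighting, because they grow side by side. Having three reds for every white is harmless, since I can sample equal numbers from each plate.

Silencing is epigenetic, so I also wonder about sectors and a drifting ratio. Starting from a chosen red or white colony could skew things, but I'm making ordinary fresh platings, for which the stated outcome is red or white. Low adenine at 30 °C is standard for developing the pigment, and the reference strains will expose a batch that colours poorly. None of this calls for a pilot.

That leaves the margin. Exactly 30 plates would miss 1,500 whites about half the time. With 36, I expect 1,800 whites and 5,400 reds, and counting noise is only about 40 whites. I could lose a sixth to touching colonies or contamination before falling short.

I'll plate the spt5 prf1 double mutant and order 40 plates, 36 for photographs and four for the references across two batches. I'm confident that will be enough.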